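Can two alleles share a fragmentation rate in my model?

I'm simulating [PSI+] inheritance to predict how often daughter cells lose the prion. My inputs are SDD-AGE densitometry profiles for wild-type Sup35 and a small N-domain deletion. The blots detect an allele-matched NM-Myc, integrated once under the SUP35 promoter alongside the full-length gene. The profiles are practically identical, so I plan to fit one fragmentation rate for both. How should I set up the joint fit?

Don't tie the rates yet. NM-Myc can erase a mutation's effect on aggregate size despite its single copy, native promoter and matching allele, so your model could inherit a false equality. This doesn't happen with every mutant, and these profiles cannot tell you about yours. Repeat SDD-AGE in strains without NM-Myc, at matched Sup35 levels, using a Sup35 antibody, and fit those profiles. If you need a tag, use allele-matched full-length Sup35, after confirming on a shared gel that it preserves the direction and approximate size of any untagged difference.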